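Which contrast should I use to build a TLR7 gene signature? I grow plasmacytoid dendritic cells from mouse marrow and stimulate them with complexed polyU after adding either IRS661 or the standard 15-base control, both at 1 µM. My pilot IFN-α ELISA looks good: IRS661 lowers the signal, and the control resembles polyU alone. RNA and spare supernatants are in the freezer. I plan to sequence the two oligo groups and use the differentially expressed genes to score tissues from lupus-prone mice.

Hold off on the libraries, because that contrast could put genes induced by your control into the signature. The standard 15-mer can make mouse pDCs secrete IL-6 and IFN-α without agonist. It can also raise polyU-driven IL-6 while barely moving polyU-driven IFN-α, so your pilot used the very readout that misses it. Testing your spare supernatants for IL-6 is a quick first check.

For the sequencing experiment, switch to a scrambled IRS661 with the same bases, the same 20-nucleotide length and a complete phosphorothioate backbone. Break up the inhibitory motif at the 5′ end without creating CpGs or strings of guanines. If no tested design is available, try two.

Next, run a nine-condition pilot. Cross vehicle, scramble and IRS661 with plain medium, transfection reagent and complexed polyU, keeping both oligos at 1 µM. Measure IL-6 and IFN-α in all nine. Since your final readout is RNA, check some inflammatory and interferon-stimulated transcripts too.

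The scramble passes if it gives baseline values without polyU and vehicle-like values with it. Repeat in separate cultures to establish that the stimulated scramble-to-vehicle ratio is close to one, with an error much smaller than the IRS661 effect. Discard a stimulatory candidate. Titrate down an inhibitory one, keeping IRS661 equimolar, and revalidate if you ever increase the dose.

Then compute inhibition as 1 − (A − B)/(R − B), where A is polyU with IRS661, B is unstimulated vehicle and R is the stimulated reference. Use vehicle and scramble in turn as R. If the answers differ, the control is still shaping your result.

Once they agree, sequence IRS661 against scramble, and include vehicle and agonist-free groups. The evidence on these controls is limited and the mechanism of stimulation is unknown, so those groups are your check on the rest of the transcriptome.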